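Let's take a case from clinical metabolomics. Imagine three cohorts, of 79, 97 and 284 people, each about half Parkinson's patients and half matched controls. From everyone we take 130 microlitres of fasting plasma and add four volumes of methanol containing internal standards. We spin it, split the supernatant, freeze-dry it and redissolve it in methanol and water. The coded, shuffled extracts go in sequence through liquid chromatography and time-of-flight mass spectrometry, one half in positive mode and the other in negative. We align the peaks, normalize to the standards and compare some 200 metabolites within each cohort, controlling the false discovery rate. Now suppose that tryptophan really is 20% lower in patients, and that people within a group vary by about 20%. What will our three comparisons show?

We start by putting signal beside noise. A 20% drop against a 20% spread is about one standard deviation. With equal groups, the expected test statistic is half the square root of the cohort size, giving roughly 4.4, 4.9 and 8.4. If tryptophan is the only real hit among 200, a 5% false discovery rate demands p below 0.00025, or a statistic near 3.8. With ten or so hits, the bar falls to about 3.1.

Could preparation differences or drift spoil that? The largest cohort will take days to run, so some drift is likely. But shuffling keeps it from lining up with diagnosis, and the standards remove part of it. If we allow a rough 10% residual technical variation, the total spread rises only from 20% to 22%, and our statistics become 4.0, 4.4 and 7.5. To halve them we would need about 35% technical variation, far more than we expect for an abundant, well-behaved amino acid.

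Does anything run out or saturate? At roughly 60 micromolar, our plasma contains 8 nanomoles of tryptophan, or under a microgram per half. That is far above detection limits and far below its solubility in the final extract. Methanol also releases the albumin-bound portion. A strong peak could compress the instrument response, but mild compression shrinks the difference and the biological spread together. We would need severe flattening to lose the result, which is unlikely at ordinary injection volumes and easily checked by diluting a pooled extract.

So we expect tryptophan to be about 20% lower in patients in all three cohorts, with 95% intervals of roughly nine or ten percentage points either way in the smaller two and five in the largest. The largest will almost certainly pass correction. The smaller two have roughly 60% and 70% chances at the strictest threshold, rising to 80% and 90% if several other metabolites differ. Significance in all three is the likeliest single outcome, and a near miss in a small cohort would not contradict it.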